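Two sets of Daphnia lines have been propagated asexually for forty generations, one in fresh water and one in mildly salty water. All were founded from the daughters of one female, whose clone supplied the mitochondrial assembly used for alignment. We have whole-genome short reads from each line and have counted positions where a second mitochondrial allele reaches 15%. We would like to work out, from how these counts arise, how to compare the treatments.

An allele's measured fraction is its share of the reads that align. If a reference comes from another deep maternal lineage, true reads may align poorly, plausibly letting nuclear copies cross the calling threshold. The distant lineage would then score higher, which is why such samples need remapping to their own lineage's reference. Here, every line descends from the clone that supplied the reference, so that divergence is absent in both treatments. Keep the existing alignments and compare counts with an ordinary rank test, treating each line as one replicate.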